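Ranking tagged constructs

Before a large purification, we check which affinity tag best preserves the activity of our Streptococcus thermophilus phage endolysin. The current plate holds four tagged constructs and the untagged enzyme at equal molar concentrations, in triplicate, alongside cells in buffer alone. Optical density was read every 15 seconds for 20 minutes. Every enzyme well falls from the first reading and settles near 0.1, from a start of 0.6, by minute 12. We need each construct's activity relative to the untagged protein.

Use the existing run and compare slopes in the ordinary way. A short recording misleads when a weakened enzyme is still flat or gathering speed as the reader stops, since such an enzyme may lyse well an hour or more later. That situation calls for at least three hours of readings. Here even the slowest construct has finished by minute 12, so the whole reaction is already on record.

1. Plot the raw replicates. Bubbles and clumps cause jumps that can be mistaken for steep slopes, so note any affected wells before calculating.

2. Find the steepest straight stretch near the start of each trace. Use the same number of consecutive readings for every well, and keep the window clear of the bottom bend, where a shortage of intact cells slows the decline.

3. Fit a line to that stretch and express the loss as a positive rate in optical density units per minute. A sigmoid fit is unsuitable because these traces have no upper plateau to define it.

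4. Subtract the rate of loss in the buffer wells over the same interval. Cells lose some turbidity without enzyme, and that should not be credited to the construct.

5. Average the replicates, divide by the mean corrected rate of the untagged enzyme, and multiply by 100. The molar concentrations match, so no adjustment for dose is needed.

6. Report each percentage with its replicate spread, the dose, the buffer and the temperature, because rates depend on these conditions. Note that decline began immediately and no lag was resolved.

7. Choose the tag that retains the most activity. If the leaders differ by less than the scatter among wells, decide on yield or ease of purification, since this plate does not separate them.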